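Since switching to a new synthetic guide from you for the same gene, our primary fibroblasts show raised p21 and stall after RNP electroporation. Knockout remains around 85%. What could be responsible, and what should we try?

The likeliest cause is a p53 response to extra off-target cutting, assuming the sequence changed and the old guide gave similar knockout.

1. To reduce off-target cutting, use high-fidelity Cas9 and try half and quarter RNP doses.
2. A concentration error or impurity could also stress the cells. Recheck the stock concentration and try another lot, ideally HPLC-purified.
3. The new guide may remove an isoform or function that the old one spared. Compare cut positions and protein loss.

Run the old guide, the new guide, a third independent guide and a safe-harbor cutting control together, measuring p21 and EdU on days 2 and 5. A brief p21 rise is normal. If only the new guide causes lasting arrest, switch guides and send technical support the lot number and comparison.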